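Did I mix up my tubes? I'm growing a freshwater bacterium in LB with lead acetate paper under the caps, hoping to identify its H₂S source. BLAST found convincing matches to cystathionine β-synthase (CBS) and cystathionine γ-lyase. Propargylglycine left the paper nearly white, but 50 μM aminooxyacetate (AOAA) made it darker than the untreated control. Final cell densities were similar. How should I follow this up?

**Best answer:** Your labels may be fine. Look up the reaction assigned to that CBS match, because it may well be CysK or CysM. These enzymes make cysteine from O-acetylserine and sulfide. They need pyridoxal phosphate just as CBS does, so AOAA can hit them too.

Your paper only catches sulfide that the cells leave unused. Block a consumer while the γ-lyase keeps working, and you should get darker paper. This can happen at your low dose, even in LB.

Repeat with 2% lead acetate strips for about 20 hours, keeping controls pale enough to reveal an increase. Normalize to density and confirm with methylene blue. Include an AOAA dilution series, since high concentrations may suppress the lyase as well.

Then delete cysK. If it is the sink, release should rise, restoring the gene should bring it down, and AOAA should have little extra effect on the mutant. Those checks matter because this explanation comes from *Shewanella oneidensis* genetics, without direct measurement of CysK inhibition. An organism with a true sulfide-producing CBS can respond in the opposite direction.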